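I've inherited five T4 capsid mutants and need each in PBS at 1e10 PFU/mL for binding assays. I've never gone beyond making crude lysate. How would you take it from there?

I'd pellet the phage and resuspend them in PBS. T4 lysates often reach 1e10 PFU/mL already, so this is mostly cleanup. Check the genotypes first, since amber mutants in essential genes need a suppressor host unless they carry a bypass mutation, and temperature-sensitive ones need their permissive temperature. Then grow 100 mL of each from a single plaque, with wild type alongside.

Treat each lysate with DNase I and RNase A at 1 µg/mL each for 30 minutes at room temperature. Spin out debris at 5,000 g for 15 minutes, pass through a 0.45 µm PES filter and titer. Pellet at about 20,000 g for 90 minutes at 4 °C in suitably rated tubes. Cover the pellets with 2 mL of PBS containing 1 mM MgCl2, which helps stability, and let them soften overnight in the fridge. Resuspend gently without vortexing.

Spin briefly to remove clumps, then dialyze against two 1 L changes of the same buffer to remove residual broth. Titer and dilute to 1e10. At 50% recovery, 100 mL of lysate at 1e10 gives you 50 mL. Store at 4 °C and retiter just before the assays.

If a mutant pellets poorly or your volumes are larger, precipitate overnight in the cold with 10% PEG 8000 and 0.5 M NaCl, spin at 10,000 g for 20 minutes and dialyze. For just a few milliliters, washing in a 100 kDa centrifugal filter is quicker. Add a sucrose gradient if your assay is sensitive to empty heads or host debris.

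Capsid mutants can be less robust than wild type, so try 10 mL of each first, track total PFU (titer times volume) at every step and keep all supernatants until you know where the phage went. A strain lacking both gp24 (a bypass mutant) and Hoc can lose infectivity in pumped hollow-fiber filtration. If you have one, default to a gravity Sepharose 4B column in your PBS and collect the void peak, starting with a richer lysate to allow for dilution.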